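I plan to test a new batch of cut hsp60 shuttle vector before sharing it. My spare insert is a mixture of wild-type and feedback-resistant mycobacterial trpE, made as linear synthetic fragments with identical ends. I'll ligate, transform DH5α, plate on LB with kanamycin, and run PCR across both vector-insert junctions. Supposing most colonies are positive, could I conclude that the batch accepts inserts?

Leftover free insert can fool a colony PCR, but it won't give products that span your junctions. The other thing I notice is that part of your mixture encodes an uncontrolled enzyme, under a promoter the cloning host can use. Cells that receive such genes may drop out before you ever see a colony. With hsp60, feedback-resistant trpE can be lost altogether in DH5α, probably because it is toxic, so anyone needing those constructs should electroporate the ligation directly into mycobacteria.

That loss may well happen on your plate. To mislead you, though, it would have to bear on your question, and you aren't asking which alleles survive. Removing some recombinants cannot create joined molecules from a vector that won't ligate, and a wild-type insert tests the ends as well as any other.

So yes, you could. Run the test in DH5α as planned, and share the batch if it passes.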